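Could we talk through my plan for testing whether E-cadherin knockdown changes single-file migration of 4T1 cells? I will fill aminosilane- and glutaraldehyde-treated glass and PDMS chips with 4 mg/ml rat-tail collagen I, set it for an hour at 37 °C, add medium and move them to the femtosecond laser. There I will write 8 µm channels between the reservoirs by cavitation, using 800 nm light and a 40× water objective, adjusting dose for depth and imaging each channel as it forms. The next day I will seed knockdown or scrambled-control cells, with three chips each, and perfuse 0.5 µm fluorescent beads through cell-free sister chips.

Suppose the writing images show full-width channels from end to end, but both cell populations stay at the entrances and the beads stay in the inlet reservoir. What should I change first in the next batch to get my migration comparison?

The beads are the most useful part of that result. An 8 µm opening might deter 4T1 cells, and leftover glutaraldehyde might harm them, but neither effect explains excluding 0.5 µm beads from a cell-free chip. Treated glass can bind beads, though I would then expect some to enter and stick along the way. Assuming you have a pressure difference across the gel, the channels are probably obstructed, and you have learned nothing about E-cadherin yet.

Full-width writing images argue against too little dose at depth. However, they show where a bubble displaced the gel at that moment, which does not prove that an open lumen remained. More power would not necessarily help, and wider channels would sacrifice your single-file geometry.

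So what holds the channel open once the gas dissolves? Only the surrounding collagen can do that, because your surface treatment anchors the outside of the gel and gives no support to a lumen within it. You are writing about an hour after casting. The gel will look set by then, but its fibrils and the bonds between them may still be developing. Such a young network risks slumping back as the bubble shrinks, and each wall has only 4 µm to travel. That would explain convincing writing images followed by the exclusion of both beads and cells.

I would first change the age of the gel at writing. Keep the filled chips under medium at 37 °C for about a day, then write at the same collagen concentration and target width, which preserves your confinement. I am fairly confident that the channels are closing, though less sure how long a wait they need. Run beads through the sister chips after all the bubbles have cleared, and seed both populations only once they pass.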